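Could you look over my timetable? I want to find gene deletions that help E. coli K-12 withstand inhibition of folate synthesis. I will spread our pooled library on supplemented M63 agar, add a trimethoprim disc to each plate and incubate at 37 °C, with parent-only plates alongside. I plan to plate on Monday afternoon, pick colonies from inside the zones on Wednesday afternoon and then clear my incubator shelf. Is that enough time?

Yes, Wednesday afternoon is fine. The folate inhibitors that need a longer wait in this assay are the sulfonamides. With sulfacetamide or sulfamethoxazole, resistant colonies emerge slowly, so an empty zone at two days is inconclusive and the plates get a week. Your discs contain trimethoprim. Although it acts on the same pathway, experience with laboratory E. coli on supplemented M63 at 37 °C is that its resistant colonies are visible by 48 hours.

Here is how I would run it.

1. On Monday, spread the library and the parent at matching densities, and place the discs in the same position on every plate.
2. On Wednesday, at 48 hours, photograph the plates and count colonies inside the zones. Use the parent-only plates to judge background.
3. Pick and purify candidates, then retest them against the parent with trimethoprim discs, again reading at 48 hours.

Record any empty zone as no resistance detected. Once you have your picks, go ahead and clear the shelf.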